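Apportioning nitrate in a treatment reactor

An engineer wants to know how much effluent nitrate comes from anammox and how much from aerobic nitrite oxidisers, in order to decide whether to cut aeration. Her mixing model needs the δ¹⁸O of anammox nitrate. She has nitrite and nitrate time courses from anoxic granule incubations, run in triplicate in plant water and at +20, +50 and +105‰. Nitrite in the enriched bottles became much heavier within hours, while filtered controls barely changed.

The apportionment depends on the source signature, δnitrate ≈ ⅔δnitrite + ⅓δwater − E. Here E combines the effects of oxidation and water incorporation, weighted two to one. It is tempting to take E from one fit to all bottles. However, these granules exchange nitrite oxygen quickly, and errors in modelling that exchange grow with the label. Even a tightly constrained E may then be off by several per mil, assigning nitrate to the wrong organisms.

Begin with an isotope mass balance for each bottle, including the exchange rate k(δwater + εeq − δnitrite). Hold εeq at its abiotic value, about 12‰ at 30°C, and fit the biological addition to the control's k. Plot E and all other parameters against water δ¹⁸O. Pooling is justified only without a trend.

Where a trend appears, try a series of common k values. If it persists, calculate the shares with the plant-water E, which may itself carry bias, and repeat across the full range of estimates. Reassess exchange at the reactor's biomass density. The isotopes support cutting aeration only if that conclusion holds throughout the range.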